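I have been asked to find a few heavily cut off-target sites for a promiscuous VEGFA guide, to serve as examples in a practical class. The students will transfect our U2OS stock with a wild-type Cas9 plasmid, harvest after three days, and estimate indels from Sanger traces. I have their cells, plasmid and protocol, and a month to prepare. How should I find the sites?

I will be making a list for use in a later experiment, so I should ask whether it will travel. Rankings made in one setting can fail in another. Cell-line GUIDE-seq, for instance, can miss sites edited in primary cells given Cas9 protein and guide, possibly because chromatin, repair and delivery differ, and because rare breaks escape tagging.

That requires either a change of system or an interest in rare events, and I have neither. The students will use the very cells, plasmid and protocol that I search with, and their traces will show only frequent edits.

Ordinary GUIDE-seq will do. I will transfect the plasmid with the tag, take the top hits, and give the class those that yield clear Sanger traces.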